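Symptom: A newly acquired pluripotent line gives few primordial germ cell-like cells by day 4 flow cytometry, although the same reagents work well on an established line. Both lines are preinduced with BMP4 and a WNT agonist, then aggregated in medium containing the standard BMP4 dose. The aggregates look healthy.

Action: Titrate aggregate BMP4 from zero to 200 ng/ml, fully replicating zero as a possible production condition. Specification requires BMP, but after this preinduction an additional dose can inhibit some lines, so adding more may worsen matters. Never use BMP4-free aggregates as the negative control, since they may contain the most positive cells. Gate on undifferentiated and reporter-free cells instead. Select the dose by percentage and by positive cells per aggregate, then verify germline markers. This effect is only lightly documented, so test each clone.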